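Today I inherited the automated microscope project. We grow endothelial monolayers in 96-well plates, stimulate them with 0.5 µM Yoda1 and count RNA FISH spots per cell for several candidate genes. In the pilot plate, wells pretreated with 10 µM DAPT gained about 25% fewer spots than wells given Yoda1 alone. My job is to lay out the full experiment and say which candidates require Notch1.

The natural first move is to scale up the pilot and score whatever DAPT removes as Notch's share. But DAPT can weaken Yoda1-driven calcium entry by something like 30%, and that alone might cost a quarter of the spots. The estimate is tentative, unexplained and based on simultaneous addition in one cell type. We pretreat, so I have to measure it here.

First, I need a second way to block cleavage. GI254023X inhibits ADAM10 and, at 5 µM, should leave calcium entry intact. My layout will pair vehicle, DAPT and GI254023X with both vehicle and Yoda1. I will add NOTCH1 and control knockdowns because neither protease acts only on Notch1.

Second, and above all, every condition gets a calcium recording on a twin plate, with the same pretreatment. That means 2 µM fura-2-AM for an hour, a 30-minute wash and a 60-second baseline before Yoda1. I will subtract baseline from the 340/380 ratio, integrate across a fixed window extending into the plateau, and take away the matching unstimulated area. The loss is then 1 − (area with inhibitor / area with vehicle).

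Third, I will collect lysates for cleaved Notch1 at 30 minutes and fix for FISH at two hours, with HES1, HEY1 and DLL4 probes as positive controls. One shared vehicle group will be the reference, since dividing by an inhibitor's nearly blank basal band gives unstable ratios.

Fourth, if calcium drops, subtracting percentages will not help, because spot counts may depend on it nonlinearly. I can titrate Yoda1 down to the same calcium area and compare counts, treating this as a sensible but unvalidated control.

Finally, a candidate earns the Notch1 label if GI254023X and knockdown reduce its induction while sparing calcium. Sensitivity to DAPT alone, when the others also suppress cleavage, points upstream. I am logging the pilot as inconclusive.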